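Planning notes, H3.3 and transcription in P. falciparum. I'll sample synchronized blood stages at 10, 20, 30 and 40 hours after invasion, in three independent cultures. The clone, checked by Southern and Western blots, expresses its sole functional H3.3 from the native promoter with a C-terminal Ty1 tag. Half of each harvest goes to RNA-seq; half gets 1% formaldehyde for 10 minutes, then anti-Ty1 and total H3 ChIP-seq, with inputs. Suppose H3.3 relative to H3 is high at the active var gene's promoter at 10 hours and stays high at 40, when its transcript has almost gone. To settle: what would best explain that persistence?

The 10 and 40 hour samples lie on opposite sides of several rounds of DNA replication. Histones deposited during ring-stage transcription would be diluted roughly by half each round, so passive leftovers could hardly keep the ratio high. H3.3 must be replenished at this promoter as the genome is copied.

Could the late signal instead come from contaminating rings that are still transcribing the gene? They would also contribute var RNA, which has almost gone from the same harvest, and each ring supplies only one genome against a schizont's many. That cannot account for sustained enrichment. Normalising to H3 accounts for changes in nucleosome occupancy, and native expression of the sole functional copy makes abnormal dosage unlikely.

The best explanation is that the promoter is held in a poised, H3.3-rich state while transcription pauses. This fits epigenetic memory, in which the same var gene is usually reactivated in the next cycle's rings. H3.3 is thus a candidate memory mark, although occupancy alone does not show that it causes reactivation.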